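# Polyclonal T cell lines with similar EC50s can differ at low peptide doses

When you compare polyclonal T cell lines by peptide titration, you usually fit one sigmoid per line and take similar EC50s to mean similar functional avidity. But EC50 can miss a difference in the low-dose tail. Short-term CD4+ lines from HIV controllers and treated patients have similar EC50s for the immunodominant Gag293 peptide, around 1.5 µM by IFN-γ ELISPOT. Yet about two thirds of controller lines still respond at 50 nM or less, while lines from treated patients rarely do.

The difference extends to TCR binding. Controller lines stain detectably at lower tetramer concentrations, although half-binding concentrations and tetramer-positive frequencies are similar between groups. The likely reason for the ELISPOT tail is a minority of cells with high TCR avidity, while the lower-avidity majority sets the EC50.

This holds for Gag293 lines expanded with 10 µM peptide, assayed at first doubling and giving over 1,000 spots per million cells. For Gag263, Gag161 and CMV peptides, the tail does not separate these groups, so it reveals no difference that EC50 misses. Whether the effect extends to ex vivo cells, CD8+ lines or other cytokines isn't established, so look at the tail there too.

Alongside EC50, compare the lowest concentration that gives at least twice background. This endpoint separates the groups for Gag293 where EC50 does not, in both ELISPOT and tetramer titrations.

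Start with serial peptide dilutions from 4 µM to about 10 pM. That range reveals the tail, although a shorter one might also do so. Your range is long enough when every line falls to background before the last dilution. If a line is still positive there, extend the series.

The endpoint also tracks response size. Lines with larger high-dose responses stay positive at lower concentrations, and controller lines give larger responses, so a lower endpoint alone does not prove higher avidity. Include several no-peptide wells and check that backgrounds are comparable between groups. Then subtract background and scale each curve to its own top response.

Compare the scaled curves across all lines in each group. If the low-dose difference persists after scaling, report the tail alongside EC50. If the scaled curves overlap, keep EC50 as your avidity measure and report response size separately.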